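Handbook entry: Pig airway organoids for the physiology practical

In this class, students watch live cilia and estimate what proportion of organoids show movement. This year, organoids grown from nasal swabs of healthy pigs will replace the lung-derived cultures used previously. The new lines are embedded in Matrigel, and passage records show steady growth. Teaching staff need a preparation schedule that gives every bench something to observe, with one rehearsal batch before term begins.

Plan to open the lumens before differentiation. Human nasal organoids, unlike lung organoids, mostly stay solid during expansion. Their cilia normally face inward and probably need a cavity, so a direct switch can leave almost nothing to see. The evidence is qualitative, differs among laboratories and may not transfer to pigs. Use the rehearsal to test it.

1. Expand for about ten days after passage. Record the hollow fraction and lumen sizes, because growth alone does not establish readiness. If the pig organoids already have wide lumens, differentiate them as usual.
2. Otherwise, on day 0, change to Advanced DMEM/F-12 with only 1% each of HEPES, GlutaMAX and penicillin/streptomycin stocks. Omit growth factors and all inhibitors, including DAPT. Refresh on day 2. This is the key step, since it lets cavities enlarge before cilia form.
3. Move a few matching wells straight into differentiation medium, so that you can judge the benefit.
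4. On day 4, repeat the measurements. Both should have risen. If a line stays solid, compare several pretreatment lengths with a direct switch, remembering that other lengths are unvalidated.
5. That same day, begin complete PneumaCult-ALI, including supplements, heparin and hydrocortisone, plus 10 µM DAPT to drive ciliation. Replace it every other day.
6. On days 10–14, examine the luminal edges at about 400×. Score all organoids in both conditions, since students will not see only the best. If beating is sparse, look for absent lumens before extending DAPT.
7. Stain a spare well for acetylated tubulin to confirm cilia independently of movement.
8. Schedule the class soon after maturity. Human cultures remain stable for roughly two weeks, but verify this for pig cultures.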